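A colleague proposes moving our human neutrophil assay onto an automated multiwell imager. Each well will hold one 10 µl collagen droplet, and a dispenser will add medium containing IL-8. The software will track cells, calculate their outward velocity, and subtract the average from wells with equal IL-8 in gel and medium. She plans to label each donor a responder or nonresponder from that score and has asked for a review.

Each score is a difference between two outward movements, because neutrophils in these droplets drift slightly outward even in uniform IL-8. Weak responders could therefore be labeled nonresponders, whichever instrument films them. Whether that drift is true chemotaxis or a bias worth removing remains an open question.

I recommend adding IL-8-free wells and gel-only IL-8 wells as the references for direction, a practical change not yet shown to improve accuracy. Use uniform wells for speed and export their drift separately. Where a label depends on the control, require consistent inward movement in gel-only wells, or mark the donor unresolved.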